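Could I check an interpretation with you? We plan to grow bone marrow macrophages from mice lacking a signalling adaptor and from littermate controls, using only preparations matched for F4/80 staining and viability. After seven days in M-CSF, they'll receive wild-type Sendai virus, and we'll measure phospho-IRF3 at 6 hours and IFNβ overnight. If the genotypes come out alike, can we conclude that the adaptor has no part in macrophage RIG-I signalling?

Most readers would ask whether the knockout cells differentiate properly, which your matching criteria address. I would look instead at the distance between "no part" and a test that enters the network one way and watches one exit. Networks with parallel routes can sustain that particular response while other responses, or responses to other inputs, are impaired.

Your way in is wild-type Sendai, and your exit is IRF3 leading to IFNβ. Fibroblasts without TRAF6 give a normal interferon response to that virus despite impaired IL-6, and lose some interferon when the virus lacks its C or V antagonist. Antagonism is a credible explanation, but remains a hypothesis. For another adaptor in macrophages I can only suspect the same trouble, which would have you deny a role that exists.

Report a match as unchanged IRF3 phosphorylation and IFNβ under those infection conditions. Wild-type Sendai alone can't show that the adaptor is dispensable. Keep the supernatants and test IL-6 and IFNα first. Then run established C- or V-deficient strains against wild type, with dose and timing held constant, together with Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Add IκBα transcripts for NF-κB and a time course of non-α4 IFNα transcripts for IRF7, beginning early. Rescuable defects with several stimuli would support a role. Normal results throughout would support dispensability in these macrophages, with redundancy still possible.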